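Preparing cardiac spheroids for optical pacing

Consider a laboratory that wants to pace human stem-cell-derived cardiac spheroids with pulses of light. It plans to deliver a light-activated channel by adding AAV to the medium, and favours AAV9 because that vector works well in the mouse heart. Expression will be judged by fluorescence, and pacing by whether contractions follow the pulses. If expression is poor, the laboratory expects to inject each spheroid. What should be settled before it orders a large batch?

The serotype should be settled first, by comparison in the spheroids themselves. A vector's reputation in animals is an unreliable guide to its performance in a dish. AAV9 added to human stem-cell-derived kidney organoids gives no visible signal at three days, AAV2 gives a weak one, and the same dose of AAV6 gives fluorescence across almost the entire organoid. The order is the same in monolayers grown from those organoids, so poor penetration cannot be the whole explanation. Injecting a vector that fails on exposed cells can consume weeks to no purpose. Cardiac cells need not share the kidney ranking, but AAV6 belongs in the trial.

Begin with small lots of AAV6 and AAV9 carrying an identical GFP cassette. Count the cells in a few spare spheroids, then place intact spheroids of similar size individually in a low-adhesion 96-well plate. Assign several to each vector and leave several untransduced.

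Add equal doses to the medium. A dose of 100,000 vector genomes per cell works in kidney organoids and offers a starting point that may need adjusting. For a spheroid of 5,000 cells, this is 500 million vector genomes.

Image at 72 hours and again at about a week, using fixed settings. Compare viability and spontaneous beating with the controls. Because overall fluorescence does not show which cells are labelled or how deep the label goes, section some spheroids and co-stain for cardiac troponin T. Choose AAV6 if it clearly labels more cardiomyocytes without harming them.

Finally, test the function that the project requires, since GFP coverage does not demonstrate pacing. Package a small lot of the channel construct in the chosen serotype and check that contractions follow light pulses one for one, with untransduced spheroids as the control. Order the large batch in the serotype that passes this test, and postpone injection until the comparison is complete.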